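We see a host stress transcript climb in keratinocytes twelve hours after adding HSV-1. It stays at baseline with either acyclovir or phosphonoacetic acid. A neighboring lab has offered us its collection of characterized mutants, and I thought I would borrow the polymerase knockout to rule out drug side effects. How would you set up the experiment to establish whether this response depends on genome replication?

A quick negative with the knockout could lead you to call the response replication-dependent when it is not. It addresses drug side effects, but shares the drugs' large reduction in viral RNA.

Above all, borrow an ICP4 mutant too. Although arrested earlier, it overproduces immediate-early transcripts and can leave more viral RNA than the knockout. Include mock, wild type, and both drugs. A virus lacking all immediate-early expression will test entry alone, while ICP0, ICP22, and ICP27 mutants will test individual regulators.

For each condition, tabulate genome amplification, viral gene classes, your transcript, and total viral RNA. Obtain the last by spiking equal total RNA before ribosomal depletion and computing one million times viral reads over spike-in reads. Check that rRNA is constant. Library-size normalization would be skewed by differences in host shutoff.

A single nonreplicating inducer, confirmed by genome qPCR and a second transcript assay, overturns a strict requirement. It would not prove that RNA amount is the trigger. If every nonreplicating condition fails, your response may truly need replication, but the inference stays confounded unless some match inducing infections in viral RNA.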